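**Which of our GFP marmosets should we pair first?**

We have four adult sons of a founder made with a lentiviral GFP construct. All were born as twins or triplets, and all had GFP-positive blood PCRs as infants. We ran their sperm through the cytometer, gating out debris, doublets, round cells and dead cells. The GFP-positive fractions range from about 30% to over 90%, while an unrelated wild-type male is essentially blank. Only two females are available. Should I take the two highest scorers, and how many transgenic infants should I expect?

**Best answer**

You don't yet know which of them are carriers. Marmoset littermates swap blood stem cells in the womb, so a positive blood PCR may be detecting a sibling's cells. A non-carrier with a transgenic littermate can even have roughly a third of his sperm score positive, despite gating like yours, with no detectable transgene in his sperm DNA.

The cytometer sees protein. Usually the whole sperm peak shifts, and your percentage records how much of it crosses the gate. In true carriers, spermatids share protein through cytoplasmic bridges, so even sperm without the gene glow. Set the ranking aside and do this:

1. Mark every male with a transgenic or untested littermate as unconfirmed.
2. Grow skin fibroblasts, freeze and thaw them, and reculture for at least five days. This depletes the blood-derived cells that make untreated skin misleading. Run GFP PCR with a host-gene control.
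3. Process skin from females with male littermates in the same way. Their cultures should lack the Y-linked gene SRY if depletion worked.
4. Run PCR on each male's sperm DNA beside known positive and negative samples.
5. Pair males positive in both sperm and fibroblasts. Expect no transmission from a double negative, however bright. Repeat weak or conflicting tests with purified sperm, since semen can contain immune cells.
6. For a confirmed son with n unlinked, hemizygous insertions, expect a carrier fraction of 1 − 0.5^n, which is half for one insertion. A mosaic founder needs test breeding instead.
7. Check that forecast using depleted fibroblasts from the infants. Assess expression separately in your tissue of interest, because carriers can silence the construct.

Evidence for fluorescent sperm in non-carriers is thin and lacks breeding confirmation, so there is no safe cutoff. Germline chimerism hasn't been ruled out either, which is another reason to test both tissues.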